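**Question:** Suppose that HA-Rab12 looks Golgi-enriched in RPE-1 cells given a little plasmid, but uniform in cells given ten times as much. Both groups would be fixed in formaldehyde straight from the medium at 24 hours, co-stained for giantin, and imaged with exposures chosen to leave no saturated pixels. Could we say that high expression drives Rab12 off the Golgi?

**Best answer:** Many would first ask whether the detector was clipping the bright cells, but your exposures rule that out. What remains is that you're judging a bound population by its contrast with an unbound one, while changing the total supply. If binding capacity is limited, extra molecules accumulate mostly in solution. A structure can then hold just as many as before and still fade from view, because its surroundings have caught up.

Fixing straight from the medium keeps all that dissolved Rab12 in the picture. Your high-dose cells could therefore have a well-stocked Golgi, and you'd be describing a displacement that never occurred. Such masking can happen with overexpressed Rab12 in HeLa, wherever the HA is placed, at the start of the protein or the end. Reports from other labs are uneven, though, and in RPE-1 it needs testing.

Split each dose between direct fixation and prior extraction. For the latter, rinse living cells twice in cold acetate buffer and permeabilise on ice for 5 minutes, starting at 40 µg/mL digitonin. Wash out the cytosol with one rinse, 5 minutes in fivefold buffer and another rinse, then fix. Confirm that giantin looks normal and that a soluble GFP control has drained away. The low-dose cells should keep their Golgi signal; if they don't, use ordinary-strength buffer throughout. Then look at the high-dose cells. If Golgi staining appears there after extraction, that pool was present beneath the haze.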